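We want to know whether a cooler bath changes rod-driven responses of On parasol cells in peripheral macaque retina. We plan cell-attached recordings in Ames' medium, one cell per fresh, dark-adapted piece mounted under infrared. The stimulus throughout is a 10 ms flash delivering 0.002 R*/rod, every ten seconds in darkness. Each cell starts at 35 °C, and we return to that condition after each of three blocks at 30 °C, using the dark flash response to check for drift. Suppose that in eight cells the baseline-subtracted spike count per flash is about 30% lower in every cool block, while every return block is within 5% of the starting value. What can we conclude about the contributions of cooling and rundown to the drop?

Start with the order of the blocks. Each cell loses about 30% of its response three times, and each time returns to within 5% of its starting value. Rundown accumulates, so it should depress the later warm blocks too, and it does not.

Could the return measurement be hiding a decline? It could if the flash saturated the response, but 0.002 R*/rod activates only one rod in five hundred. That is a dim probe, and the count should follow changes in sensitivity. The flash also bleaches negligible pigment, and ten seconds allows ample recovery. Infrared mounting and a fresh piece for every cell leave little opportunity for accumulated light adaptation.

The pipette can disturb a cell mechanically, but cell-attached recording does not wash out its contents, and a failing seal would hardly mend at every rewarming in eight cells.

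The medium carries gases and sets pH as well as delivering heat. Cooling bicarbonate-buffered Ames' changes gas solubility and shifts pH slightly, but over five degrees with steady gassing that shift should be small. It is also a consequence of cooling the bath, so it bears on the mechanism without reviving rundown as an explanation.

Finally, cooling can slow the response and change spontaneous firing. Subtracting each block's own baseline handles the change in background count. A short counting window could miss late spikes and exaggerate the loss, although that too would reflect temperature.

I would conclude that cooling the bath from 35 to 30 °C reversibly reduces the spike count to this flash by about 30%, with lasting rundown contributing no more than roughly 5% of the starting response. Just confirm in the same recordings that the counting window covers the whole cool response. I am confident in that attribution, and it needs no additional experiment, though it does not tell you where between the rods and the ganglion cell temperature acts.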